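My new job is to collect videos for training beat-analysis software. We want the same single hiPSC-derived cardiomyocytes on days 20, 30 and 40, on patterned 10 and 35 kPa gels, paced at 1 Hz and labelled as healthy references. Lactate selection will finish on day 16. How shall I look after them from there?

That label has to stay true for three weeks. If I choose conditions by the first attractive videos, I'm assuming an early lead lasts, and in long cultures it can reverse.

My instinct would be to restore glucose. But that can yield big, forceful day 20 cells which then weaken and die sooner, particularly on stiff gels. I'd be teaching the software that deterioration is normal development.

The selection medium itself can carry them to day 40, with no recovery interval. So I'll stay with glucose-free RPMI, glutamine, B27 with insulin and 4 mM sodium DL-lactate, changed every two days. At day 17 replating, I'll add 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Other groups get mixed results, so I'll compare force and survival against glucose-fed sister cells on both gels through day 40 before labelling the lactate videos healthy.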